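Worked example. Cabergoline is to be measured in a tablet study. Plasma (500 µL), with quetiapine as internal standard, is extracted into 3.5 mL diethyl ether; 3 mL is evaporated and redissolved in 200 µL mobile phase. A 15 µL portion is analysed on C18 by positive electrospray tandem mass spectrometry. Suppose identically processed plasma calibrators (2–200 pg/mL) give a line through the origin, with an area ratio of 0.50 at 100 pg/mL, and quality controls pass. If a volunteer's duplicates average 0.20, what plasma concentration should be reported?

The calibration slope is 0.50 divided by 100 pg/mL, or 0.005 per pg/mL, so a ratio of 0.20 corresponds to 40 pg/mL. At that level, 500 µL of plasma contains 20 pg. Taking 3 of the 3.5 mL of ether carries forward at most about 17 pg, and injecting 15 of the 200 µL puts roughly 1.3 pg, or 3 fmol, on the column. This is far too little to saturate the solvent, column or detector, and the response is twenty times that of the lowest calibrator. The calibrators undergo the same transfers, so these factors are already included in the slope.

Co-extracted plasma material is much more abundant than the drug and could compete for ionization. Quetiapine is chemically different and need not co-elute with cabergoline, so it may not compensate fully. However, suppression common to the calibrators and the sample is also included in the slope. Only a difference between this volunteer's plasma and the calibration plasma matters. For the true value to be 50 or 30 pg/mL, the relative response would have to be 20% lower or about 33% higher in this sample.

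Each injection represents only about 32 µL of plasma, and ether leaves behind proteins, salts and much of the phospholipid that causes suppression. The remaining differences between ordinary plasmas are likely to be modest, roughly several percent to ten percent. Passing quality controls do not test every individual's plasma, but nothing here, such as marked lipaemia or an abnormal internal standard area, suggests an exception.

The concentration to report is 40 pg/mL of plasma, with no further correction for recovery, aliquot volume or reconstitution.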